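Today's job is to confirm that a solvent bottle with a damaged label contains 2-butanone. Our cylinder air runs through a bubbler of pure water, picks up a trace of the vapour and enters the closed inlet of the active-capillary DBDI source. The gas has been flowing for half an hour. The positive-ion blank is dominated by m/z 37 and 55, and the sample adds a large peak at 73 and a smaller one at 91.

Can I read these as intact ions? Small ketones shatter in this source when the gas is very dry, because m/z 29, probably N₂H⁺, takes over and protonates them far too energetically. My carrier has passed through water, though, and the clusters in the blank confirm gentle chemistry.

I will make the ordinary assignment, with 73 as MH⁺ and 91 as its hydrate. The molecular mass is therefore 72, consistent with 2-butanone. Mass alone does not exclude isomers, so I will finish with the usual comparison against an authentic standard.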